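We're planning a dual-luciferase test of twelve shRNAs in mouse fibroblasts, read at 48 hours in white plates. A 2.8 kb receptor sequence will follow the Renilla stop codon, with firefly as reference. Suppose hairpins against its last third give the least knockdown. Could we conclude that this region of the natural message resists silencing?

Best answer: Your groups differ in their placement within the measuring device, and anything extra that affects a score can masquerade as biology. In Hi-C contact sequencing, for instance, the inactive X yields surplus reads, possibly through folding, and can be mistaken for a chromosome gain.

Here, distance from Renilla could preserve light output and make you abandon a perfectly targetable region.

With GFP reporters, 1.5–3 kb inserts can understate knockdown and distant sites tend to look weaker, by an uncertain mechanism. That is grounds for suspicion with luciferase, so withhold the conclusion. Make separate reporters of about 400–650 bp and test each hairpin on its own fragment, with matching controls. If the layout is responsible, the last third should catch up. Measure the native message before calling any region resistant.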